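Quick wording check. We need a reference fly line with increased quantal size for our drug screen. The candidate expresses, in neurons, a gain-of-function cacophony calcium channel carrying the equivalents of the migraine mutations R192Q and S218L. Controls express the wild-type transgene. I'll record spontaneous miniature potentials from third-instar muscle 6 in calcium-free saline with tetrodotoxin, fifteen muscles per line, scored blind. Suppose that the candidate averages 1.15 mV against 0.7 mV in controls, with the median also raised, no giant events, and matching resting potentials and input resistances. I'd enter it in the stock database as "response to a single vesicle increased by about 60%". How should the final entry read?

The ratio of 1.15 to 0.7 is 1.64, so the stated increase is a reasonable rounding. Matching resting potentials and input resistances argue against a passive electrical explanation, blind scoring limits selection bias, and the wild-type transgene controls for expressing the channel. Fifteen muscles per line should ordinarily resolve a difference this large.

The remaining step is from a spontaneous event to a single vesicle. That equivalence is usually acceptable, but this manipulation alters a presynaptic calcium channel, for which a change in how vesicles are released is at least as natural as a change in their contents. Tetrodotoxin excludes action potentials, and calcium-free saline greatly reduces influx. Neither prevents calcium release from internal stores, whose behaviour could be altered by lifelong channel overactivity. Nearly simultaneous fusion of vesicles therefore remains possible.

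The raised median and absence of giant events exclude a mean driven by a few outliers. They do not exclude frequent small multiples. If the unit remained 0.7 mV and about 64% of events were doublets, the mean would be 1.15 mV, the median would rise, and typical large events would be only 1.4 mV. Such a high doublet fraction without larger bursts is a demanding explanation, but a smaller fraction could contribute, and the broad spread of miniature amplitudes in muscle 6 could hide it.

Larger vesicles, greater filling or increased receptor sensitivity would all give a true increase in the unitary response. The summary statistics do not separate these from coordinated release, and the distinction matters for a reference line, since a drug suppressing coordination would appear to reduce quantal size.

Enter: "Mean spontaneous miniature potential amplitude increased by about 64% (1.15 versus 0.70 mV in wild-type transgene controls; muscle 6, calcium-free saline with tetrodotoxin, 15 muscles per line). Single-vesicle response not established." Given those results, the amplitude claim is secure, while a multivesicular contribution is an unproven risk.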